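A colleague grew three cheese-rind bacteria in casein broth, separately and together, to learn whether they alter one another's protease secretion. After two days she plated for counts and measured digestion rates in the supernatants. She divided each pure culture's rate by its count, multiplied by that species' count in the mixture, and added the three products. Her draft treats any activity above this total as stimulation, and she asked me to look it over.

My review was that this calculation can manufacture stimulation. Secreted activity can level off with density, so a species that halves in the mixture may supply nearly as much protease as before, yet be credited with half.

She should grow each species alone to several final densities spanning its pure and mixed counts, holding casein and harvest time constant. She should then fit rate against density, read each curve at the mixed count, and add the readings. The unadjusted sum of pure-culture rates belongs alongside as a benchmark, and suffices if all three remain on their plateaus.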